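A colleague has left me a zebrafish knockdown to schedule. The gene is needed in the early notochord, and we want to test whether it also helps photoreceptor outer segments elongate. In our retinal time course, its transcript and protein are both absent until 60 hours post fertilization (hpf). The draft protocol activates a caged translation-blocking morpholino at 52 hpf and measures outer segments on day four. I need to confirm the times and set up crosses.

Late uncaging misleads when the cells already contain the protein. Blocking translation leaves that supply working until it decays, which is why polarity proteins carried over from retinal progenitors can need nearly a day of lead. Is there any such supply here? Our time course shows neither message nor protein in the retina before 60 hpf, so there is nothing to clear. The morpholino only has to be free when the first transcripts appear, and eight hours should be ample. I will keep 52 hpf, since going a day earlier would gain nothing in the eye.

I will anneal the morpholino and its photocleavable strand at about 1:1 and confirm that irradiation at 5 hpf reproduces the conventional knockdown. Injected siblings will stay in the dark until fixation to reveal any leakage. Shortly after 60 hpf, I will stain a few embryos to confirm that the protein appears in controls and is suppressed after irradiation. On day four I will count photoreceptors and measure outer segments as drafted. The crosses can go ahead tonight.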